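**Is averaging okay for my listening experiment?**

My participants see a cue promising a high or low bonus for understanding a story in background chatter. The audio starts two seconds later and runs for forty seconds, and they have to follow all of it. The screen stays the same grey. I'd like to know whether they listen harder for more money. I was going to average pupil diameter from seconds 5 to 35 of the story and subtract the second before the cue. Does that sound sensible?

**Best answer**

Yes, that suits your question.

Designs with a reward cue do cause trouble when the aim is to measure preparation for a target due a couple of seconds later. People tend to leave that effort until the final moment, and the pupil responds slowly. Conditions can then have almost the same size at onset while widening at different speeds, so you would fit a slope around onset.

You are asking about work that continues through a forty-second story. By the time your window opens, listeners have been at it for five seconds, which is ample for the pupil to catch up. A sustained difference in effort should show as a difference in level, and a mean captures that well.

Clean out the blinks, take your 5 to 35 second average on every trial, and subtract that trial's baseline. Then get one value per bonus level for each listener and run a paired comparison. Report comprehension scores too, since money can also enlarge the pupil through general arousal.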